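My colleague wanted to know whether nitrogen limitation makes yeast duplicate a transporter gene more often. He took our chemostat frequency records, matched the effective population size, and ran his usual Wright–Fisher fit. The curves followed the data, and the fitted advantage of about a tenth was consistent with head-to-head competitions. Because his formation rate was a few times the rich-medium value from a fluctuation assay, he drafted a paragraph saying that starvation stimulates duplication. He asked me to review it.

These records arise from cells that multiply after inoculation, draw down the nutrient, and then divide and wash out continuously. Wright–Fisher replaces that history with discrete generations, and its rate parameter can soak up the timing mismatch. At this advantage, expect a rate three to five times too large alongside a correct selection coefficient. That could account for the entire claimed stimulation, and the competitions offer no protection.

Before making the comparison, he should calibrate his fit:

1. Build a stochastic simulation of our vessels from inoculation, with nutrient-dependent growth, dilution, duplications and other beneficial mutations.
2. Generate trajectories at known parameters near his estimates, using our sampling schedule and generation zero.
3. Analyze them with his unchanged code, recording fitted rate divided by true rate, and how often the intervals contain the truth.
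4. Divide his experimental rate by that ratio, or refit using the chemostat simulator.

The size of the bias is known for few conditions, so our own ratio matters. Unless an excess survives correction and both methods' uncertainty, the paragraph should go. Any remaining excess would still need direct confirmation.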